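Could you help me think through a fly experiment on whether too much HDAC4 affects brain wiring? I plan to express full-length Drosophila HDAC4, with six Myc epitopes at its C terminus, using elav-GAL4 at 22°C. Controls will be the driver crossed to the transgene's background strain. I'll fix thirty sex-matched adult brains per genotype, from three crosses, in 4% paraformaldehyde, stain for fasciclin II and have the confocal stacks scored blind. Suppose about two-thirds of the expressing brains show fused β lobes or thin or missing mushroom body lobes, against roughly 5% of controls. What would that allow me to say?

You could say that excess neuronal HDAC4 disrupts mushroom body development. Roughly twenty affected brains out of thirty, against one or two controls, is far beyond chance, and the matched background, independent crosses and blind scoring make it convincing.

For the Myc tag to be responsible, it would have to disturb axons itself or give HDAC4 a new activity. Both are unlikely, since Myc epitopes lack the functional domains of the Myc protein and are generally well tolerated in fly neurons.

Fused β lobes suggest that axons failed to stop at the midline, while thin or missing lobes suggest impaired growth, branching or guidance. Whether normal wiring requires endogenous HDAC4 is a separate question.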